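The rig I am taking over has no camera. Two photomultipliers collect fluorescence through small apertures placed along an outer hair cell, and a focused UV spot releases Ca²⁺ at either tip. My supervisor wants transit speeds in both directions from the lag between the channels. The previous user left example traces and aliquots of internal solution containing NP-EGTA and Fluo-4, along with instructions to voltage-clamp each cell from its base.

Two detectors will give me a lag, but they cannot tell me what caused it. With whole-cell access, the base is connected to a reservoir of unused cage, itself a Ca²⁺ buffer. The resulting speeds can be severalfold too low, especially toward the electrode. Continuous chelator supply is the probable cause, although that is not established.

So the aliquots stay in the freezer, and the cells stay unpatched. I will bathe the tissue in DMEM containing 250 µM sulfinpyrazone and 20 µM each of the AM esters of NP-EGTA and Fluo-4. Loading takes 40 minutes at 37°C, followed by three washes in L-15 and immediate recording at room temperature. Neighbors will load too, so my apertures must exclude their light.

Using a 5 µm spot, I will work upward from 5 ms until the distant end just responds. Speed is then aperture separation divided by the difference in half-rise times. Because the internal dose is uncertain, I will pair opposite directions by batch and response size before believing any difference.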